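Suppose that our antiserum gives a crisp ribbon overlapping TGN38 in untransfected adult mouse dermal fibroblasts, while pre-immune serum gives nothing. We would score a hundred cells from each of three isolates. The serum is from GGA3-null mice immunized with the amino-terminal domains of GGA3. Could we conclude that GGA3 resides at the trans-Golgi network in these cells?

Reviewers often suspect mislocalization through overexpression, but your cells are untransfected. Ask instead whether a related protein would pass all the same tests. One that shares both epitopes and a compartment with the target would, and the less target there is, the more of the staining it could explain.

GGA1 fits that description. It is well expressed in these fibroblasts, while GGA3 is at or below the detection limit. Antibodies that bind it would appear only after immunization, leaving your pre-immune control blank. Your ribbon may well be GGA1, in all three isolates.

Self-tolerance is no defence, because GGA3-null mice can produce antibodies that recognize GGA1. Since that evidence comes from blots, you need to test the staining directly. Measure all three GGAs in your isolates against brain lysate and purified standards, then stain wild-type, GGA3-null and GGA1-null fibroblasts together. A ribbon that persists without GGA3 isn't GGA3, and its loss without GGA1 would identify the source. Meanwhile, write that the antiserum labels the trans-Golgi network, possibly through GGA1, and make no localization claim for GGA3.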